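A fly geneticist would naturally assume that an ovary region unstained for the germ cell protein Vasa has no germ cells. Yet a standard antibody recognises only one parental species' Vasa, and early germ cells in hybrids may show only the other's. Occupied regions look empty.

Similarly, an antiserum against a protein's tail can fail once a tag is fused there, possibly because it needs a free end. The blot suggests depletion although the protein remains. Both detectors are proved on one version of a target, then trusted for all.

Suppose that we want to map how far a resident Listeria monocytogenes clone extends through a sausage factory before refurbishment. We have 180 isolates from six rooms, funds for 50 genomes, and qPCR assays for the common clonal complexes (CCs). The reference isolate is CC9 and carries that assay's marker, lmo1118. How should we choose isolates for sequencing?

Selecting by the CC9 assay alone would make one feature stand for a whole family, so relatives lacking it would vanish. Here lmo1118 corresponds to the antibody's binding site, and the reference to the recognised protein. Colonised rooms could be left off the map. Antibody users can switch binding sites, but new primers within a missing gene would achieve nothing.

Near-identical members of a CC9 clone can differ in whether they carry lmo1118, so exclude isolates only by assigning them elsewhere. Run known positives and negatives at similar DNA concentrations, and set each cycle threshold cutoff just above the true positives. Keep CC9 positives, then test negatives for other CCs, commonest first, removing only clear positives. If 20 remain unassigned, confirm their species and sequence them, spreading the other 30 genomes over CC9 positives from different rooms. Draw the map from genome-wide distances to the reference.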